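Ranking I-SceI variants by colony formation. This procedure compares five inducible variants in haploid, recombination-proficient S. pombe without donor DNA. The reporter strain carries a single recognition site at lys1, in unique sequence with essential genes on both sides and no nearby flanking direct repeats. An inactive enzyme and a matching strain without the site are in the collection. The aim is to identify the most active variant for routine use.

Colony counts can conceal cutting when a site lies near a dispensable chromosome end. There, the distal fragment can be lost, and degradation can reach an inward repeat that recombines to supply a new end. This reporter has essential genes on both sides of its site, so losing either side is lethal. The ordinary killing assay is appropriate.

1. Introduce each variant and the inactive enzyme into both the reporter and the no-site strain. Grow independent cultures without induction, so that cutting does not select resistant cells before the assay starts.
2. Run the usual pilot with active and inactive enzyme. Measure cutting in the first hours by Southern blot or by quantitative PCR across the site, normalized to an uncut locus, and plate in parallel. This confirms that induction works and that cutting reduces colony formation.
3. Plate matched dilutions of every culture under inducing and noninducing conditions. Use several dilutions, because strong variants may leave few colonies.
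4. Count colonies after the same incubation time, and correct for dilution and plated volume to obtain colony-forming units.
5. Divide induced by uninduced colony-forming units for each reporter culture. Divide that result by the corresponding ratio for the same variant in the no-site strain. This corrects for effects of the medium and for toxicity unrelated to the target.
6. Rank the variants, taking lower normalized survival as greater activity. The inactive enzyme should give a value near one. Treat variants as tied if their difference is within the spread of replicate cultures.
7. If several variants kill almost everything, weaken induction or give a short pulse before plating on noninducing medium. An optimized enzyme can cut most sites within 40 minutes, so long exposure can hide real differences.

Report the survival ranking as the activity ranking, and take the best variant forward.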